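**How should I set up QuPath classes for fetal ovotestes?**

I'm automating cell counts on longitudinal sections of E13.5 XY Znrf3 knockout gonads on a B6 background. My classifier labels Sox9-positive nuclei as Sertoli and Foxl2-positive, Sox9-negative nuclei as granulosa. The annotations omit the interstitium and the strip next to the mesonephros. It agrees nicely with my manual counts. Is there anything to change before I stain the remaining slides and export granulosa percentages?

**Best answer:** You and the classifier agree because you share a rule, and that rule also captures supporting-like cells (SLCs). In this knockout, SLCs are greatly expanded and acquire ovarian expression, including Foxl2. Their marker Pax8 extends into the ovarian poles, so omitting the border strip is unlikely to remove them.

Add Pax8 and Nr5a1 to the remaining slides. Check that mesonephric tubules stain for Pax8, but take the cutoff from your negative control. A cutoff tuned to bright tubules would miss the Foxl2-rich SLCs, which have the least Pax8.

Then divide the Foxl2-positive nuclei into three classes:

- Those with Pax8 are possible SLCs.
- Those with Sox9 but no Pax8 are mixed.
- Those with neither are candidate granulosa cells.

Annotate both poles, the centre and the border separately. Export 100 × candidates / gonadal somatic cells, with the figure from your old rule beside it.

Label the output provisional. This panel hasn't been validated, and because no known marker cleanly distinguishes these types, faint SLCs and precursors can still pass as candidates. Firm percentages need single-cell transcriptomes clustered with matched XX and XY controls.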